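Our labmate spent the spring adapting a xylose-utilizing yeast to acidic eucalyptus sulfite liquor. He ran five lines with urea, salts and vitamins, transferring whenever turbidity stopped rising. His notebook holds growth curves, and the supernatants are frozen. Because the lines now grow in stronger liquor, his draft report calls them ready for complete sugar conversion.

Assay those supernatants first. A plateau can mean that poorly nourished cells quit before the xylose, so his transfers may have rewarded only survival and quick starts. If xylose remains, he should move most lines onto 10 g/L yeast extract, begin every passage at no more than OD600 0.1, and let cultures grow dense and exhaust the xylose before transfer. Some resulting isolates may keep that ability on urea and salts, though this rests on narrow evidence. He must therefore screen every line in strong liquor with the cheap supplements, judging xylose removal and biomass ahead of lag.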